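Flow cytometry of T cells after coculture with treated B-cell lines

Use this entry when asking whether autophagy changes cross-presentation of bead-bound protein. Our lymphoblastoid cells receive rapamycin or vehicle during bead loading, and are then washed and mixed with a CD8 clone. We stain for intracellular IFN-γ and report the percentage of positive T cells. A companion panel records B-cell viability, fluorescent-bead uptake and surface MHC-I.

Nothing in the companion panel tests whether treated cells can still stimulate T cells. Rapamycin can reduce IFN-γ responses despite washout and a normal panel, even when no processing is required.

1. Include minimal peptide alongside beads at every dose and with vehicle. This matters most, because peptide reveals effects outside processing.

2. Titrate both antigens to similar responses well below the maximum percentage positive, because saturation masks inhibition.

3. Budget for a net drop and estimate it in a pilot, because the supporting evidence is limited and staining may behave differently from secretion.

4. Calculate R = drug response / vehicle response, then test D = ln(R for beads) − ln(R for peptide) across independent runs. Subtraction removes general suppression, provided it scales both arms equally.

5. Assign D to processing only if bead uptake cannot account for it, because altered uptake also affects beads alone.

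6. Transfer supernatant from washed, treated cells to T cells stimulated by untreated, peptide-loaded cells, because drug carryover is a possible but unproven cause.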